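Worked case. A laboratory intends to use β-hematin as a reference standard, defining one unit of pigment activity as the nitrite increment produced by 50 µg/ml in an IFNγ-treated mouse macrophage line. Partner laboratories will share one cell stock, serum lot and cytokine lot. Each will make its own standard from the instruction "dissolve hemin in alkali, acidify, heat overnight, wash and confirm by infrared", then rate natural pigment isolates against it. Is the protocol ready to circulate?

Variation in culture materials, the familiar obstacle to such collaborations, is covered by the shared stocks.

The unit, however, rests on a mass of particles whose manufacture is only loosely described. Different hands produce different particle sizes, and hence different amounts of exposed surface, from identical ingredients.

A partner who acidifies quickly without stirring is likely to obtain aggregated nanocrystals, which raise nitrite to about three times the IFNγ baseline. One who obtains parasite-sized crystals will see about twice baseline. The difference, probably a surface effect, doubles the increment. The first partner would assign an identical isolate about half as many units, although both standards would pass infrared inspection.

The protocol must therefore fix crystal size. It should prescribe stirred dissolution for 30 minutes, stirred dropwise addition of propionic acid over 20 minutes to about pH 4, and 18 unstirred hours at 70°C. Each batch should show uniform 0.8–1.0 µm crystals in scanning electron micrographs and Cu Kα (031) and (131) peak widths near 0.3°. Since natural pigment can surpass acid-precipitated material, one unit should not be presumed to equal natural activity. Isolates should be run directly beside the validated standard at equal heme doses.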